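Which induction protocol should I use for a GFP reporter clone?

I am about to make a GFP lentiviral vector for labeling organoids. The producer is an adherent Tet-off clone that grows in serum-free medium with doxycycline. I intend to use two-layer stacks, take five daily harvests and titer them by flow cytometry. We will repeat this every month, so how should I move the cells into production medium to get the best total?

Most people rinse to clear the doxycycline, but that assumes the rinse helps, and it can do the opposite. With a GPRTG pool making WAS vector in stacks, grown with serum and 1 ng/mL doxycycline, medium changes are enough for induction, and rinsing gives smaller, less consistent totals. Whether that carries over to your clone, transgene and serum-free medium is an open question, so test it before fixing your monthly routine.

1. Grow six of your two-layer stacks identically.
2. At induction, drain, rinse and refill three with drug-free medium. Only drain and refill the other three.
3. Change the medium daily, measuring infectious titer and detached cells through your fifth harvest.
4. For each stack, add up titer × volume across all five harvests.

Don't substitute small plates or judge by the first harvest, since the answer can depend on both the vessel and the collection period. If the rinsed stacks have the higher cumulative yield at harvest five, keep rinsing. Otherwise, take the step out of your protocol.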